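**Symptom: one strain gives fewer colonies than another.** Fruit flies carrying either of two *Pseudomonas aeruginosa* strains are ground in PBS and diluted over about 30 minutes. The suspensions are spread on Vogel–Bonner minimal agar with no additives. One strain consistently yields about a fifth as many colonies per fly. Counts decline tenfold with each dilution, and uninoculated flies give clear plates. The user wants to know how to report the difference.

Most people would first calculate CFU per fly and compare the groups, and that is correct here. Multiply colonies by the dilution factor and homogenate volume, then divide by the plated volume and number of flies.

A false strain difference can arise when PBS-exposed cells go onto LB-triclosan agar, where some living cells fail to form colonies. These plates contain no triclosan, and Vogel–Bonner agar recovers cells well after PBS. Keep the procedure, and report the lower load with its variation between replicates.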